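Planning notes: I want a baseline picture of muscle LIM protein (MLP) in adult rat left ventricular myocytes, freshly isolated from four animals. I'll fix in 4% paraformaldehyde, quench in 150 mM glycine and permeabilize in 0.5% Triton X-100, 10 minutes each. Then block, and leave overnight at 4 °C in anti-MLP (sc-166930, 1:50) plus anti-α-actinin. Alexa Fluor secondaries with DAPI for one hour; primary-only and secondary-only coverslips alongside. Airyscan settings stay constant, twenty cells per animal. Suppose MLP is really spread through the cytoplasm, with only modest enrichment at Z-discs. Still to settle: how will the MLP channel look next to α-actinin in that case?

My first worry is whether Triton could wash out soluble MLP and leave a misleadingly crisp Z-disc pattern. That would require most of the cytoplasmic pool to escape fixation. Since I fix before adding detergent, and ten minutes in 4% paraformaldehyde normally crosslinks a lysine-rich protein well in isolated cells, I expect only limited loss.

I also need to keep the two primaries distinguishable. The MLP antibody is a mouse monoclonal, as are many α-actinin antibodies, and a shared anti-mouse secondary would copy bright stripes into the MLP channel. My notes don't imply that pairing, but I'll make sure I use rabbit anti-α-actinin or distinct isotypes with matching secondaries. Primary-only and secondary-only coverslips wouldn't reveal this, whereas omitting just anti-MLP would.

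So I expect the MLP channel to show the distribution I've supposed. α-Actinin should form sharp transverse stripes about 1.8–1.9 μm apart with dark gaps, easily resolved by Airyscan. MLP should fill much of the cytoplasm, with some texture from packed myofibrils and mitochondria and faint stripes in register with α-actinin. A lengthwise profile should show shallow MLP peaks on a high baseline, and the merge should show overlap at Z-discs with MLP alone between them.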